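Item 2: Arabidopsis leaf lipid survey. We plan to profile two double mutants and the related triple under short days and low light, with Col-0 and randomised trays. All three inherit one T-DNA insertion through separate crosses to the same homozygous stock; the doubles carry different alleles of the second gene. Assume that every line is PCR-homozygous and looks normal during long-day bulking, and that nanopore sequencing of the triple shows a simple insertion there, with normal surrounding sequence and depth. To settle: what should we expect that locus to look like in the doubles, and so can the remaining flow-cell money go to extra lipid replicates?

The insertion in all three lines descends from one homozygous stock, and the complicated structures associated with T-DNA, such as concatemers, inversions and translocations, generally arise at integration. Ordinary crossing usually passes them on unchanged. But each cross sampled the stock separately, and you have sequenced the outcome of only one. Was the stock uniform? Calling it homozygous means that its plants give an insertion band and no wild-type band, and two structures sharing that junction could both do so.

I cannot get from that gap to a likelihood by reasoning. The relevant knowledge is empirical: related lines can share an insertion yet differ by a large duplication next to it, possibly because the parental stock was mixed. Such plants can look normal in long days and grow very differently in short days and low light. There is too little evidence to say how often this occurs. If it had occurred here, extra replicates would only measure a confounded difference more precisely, and the doubles could agree because both carried it.

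I would minute that the locus is unverified in the doubles, and spend the flow-cell money first on long reads from each. Assemble them separately and compare depth across several hundred kilobases of both flanks with the genome median. Any remainder can buy lipid replicates.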